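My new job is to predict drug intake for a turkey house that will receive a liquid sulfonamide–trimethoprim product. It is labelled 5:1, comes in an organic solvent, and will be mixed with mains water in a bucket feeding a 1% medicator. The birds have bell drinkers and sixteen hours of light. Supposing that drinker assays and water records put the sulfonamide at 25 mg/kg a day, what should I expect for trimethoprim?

Dividing by five is tempting, but it assumes that a proportion fixed at the factory still holds at the far end of a water line. The bucket must be a hundred times drinking strength, with the manufacturer's solvent partly replaced by water. Whichever ingredient tolerates that less well may be left behind, and its companion would tell me nothing about it.

I know that in a lamb house trimethoprim can run at about 5% of target with sulfadimethoxine near the mark, probably because it comes out of solution. I don't know that this product behaves likewise. Still, 5 mg/kg is only the nominal answer, and I suspect that the real one is lower. Looking in the bucket won't settle it, because the shortage can precede any deposit. Nor will a solubility table, since delivery can be below what even a saturated stock should supply.

I won't offer a corrected figure borrowed from lambs. I'll ask for trimethoprim to be assayed alongside the sulfonamide, in the bucket and in several drinkers, just before each refill and about 1, 4, 8 and 12 hours on. Summing its mg/L times the birds' L/kg over the day will give the dose. Until then I'll write "not determined", noting that delivery could be far below the nominal 5 mg/kg.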